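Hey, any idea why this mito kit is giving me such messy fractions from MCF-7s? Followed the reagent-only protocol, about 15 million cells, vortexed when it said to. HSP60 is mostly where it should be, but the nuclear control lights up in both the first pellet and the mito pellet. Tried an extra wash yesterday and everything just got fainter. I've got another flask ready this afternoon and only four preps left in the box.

Most likely you're carrying over some of the first pellet, or overlysing and breaking nuclei. Washing won't help because nuclear debris pellets with the mitochondria, so you just lose some of both.

For this afternoon, I'd use one prep like this:

- Count the cells and match the kit's input, usually 20 million. Keep everything cold and time the lysis exactly.
- Spin at 700 g for 10 minutes at 4°C, leaving about 100 µL above the pellet. Repeat on the supernatant in a fresh tube, which costs no reagent.
- Collect mitochondria at 3,000 g for 15 minutes for a cleaner, smaller pellet, and wash once. Spin the leftover supernatant at 12,000 g and keep that pellet as a backup.

Before collecting mitochondria, check a drop of the cleared supernatant with trypan blue. Round blue nuclei mean it needs another slow spin. A stringy lysate or pellet means ruptured nuclei, so shorten the lysis and vortex less next time. If that fails, use the kit's Dounce option, checking lysis every ten strokes.

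If your nuclear control is a transcription factor or another soluble protein, reprobe yesterday's blot for histone H3 or lamin B1. Soluble proteins can leak out during lysis, and some, such as c-Jun and Jun-D, also reside in mitochondria in certain cell types. If H3 or lamin is strong in the first pellet and absent from the mito lane, your preps may already be fine.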